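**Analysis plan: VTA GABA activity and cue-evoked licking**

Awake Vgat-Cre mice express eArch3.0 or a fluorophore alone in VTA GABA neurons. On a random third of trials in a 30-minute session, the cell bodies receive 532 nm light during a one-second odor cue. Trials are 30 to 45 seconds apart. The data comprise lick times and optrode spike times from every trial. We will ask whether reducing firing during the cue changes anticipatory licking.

Opsin choice would need revisiting if illumination ran continuously for minutes. Under those conditions, eArch3.0 inhibition of these neurons can weaken within a minute, and eNpHR3.0 is preferable. Here each exposure lasts one second and is followed by at least half a minute of darkness. The session involves no prolonged pumping, so we will retain eArch3.0 and use the standard trial-based analysis.

Units will count as responsive when their firing decrease exceeds 95% of the differences generated by shuffling light-on and light-off cue bins. Since reports of opsin performance are mixed across laboratories, the analyst should confirm suppression from these recordings, which cover exactly the duration that the behavioral claim requires.

For each mouse, we will subtract mean anticipatory lick rate on unlit trials from that on lit trials. We will compare these differences between Arch and fluorophore groups using a two-sided Welch test at an alpha of 0.05, reporting the effect and its 95% confidence interval. A group difference will be interpreted as an effect of brief inhibition during the cue.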